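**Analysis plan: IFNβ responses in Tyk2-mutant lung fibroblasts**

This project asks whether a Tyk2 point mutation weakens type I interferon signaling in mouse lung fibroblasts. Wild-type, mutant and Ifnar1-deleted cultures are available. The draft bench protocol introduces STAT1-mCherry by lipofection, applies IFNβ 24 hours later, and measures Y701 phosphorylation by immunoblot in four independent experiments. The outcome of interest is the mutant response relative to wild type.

We will use endogenous STAT1 in untransfected cultures as the primary readout, testing all three genotypes untreated and treated. Induction will equal the treated phospho-Y701/total STAT1 ratio divided by the untreated ratio.

Transient overexpression can cause receptor-independent STAT1 phosphorylation, which would compress induction and could disguise a Tyk2 defect. Because this effect is poorly characterized and varies inexplicably among laboratories, we will neither presume blank Ifnar1-deleted lanes nor automatically attribute background to transfection-induced interferon. Tagged results will count only if a pilot shows little signal without the receptor and clear wild-type induction.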